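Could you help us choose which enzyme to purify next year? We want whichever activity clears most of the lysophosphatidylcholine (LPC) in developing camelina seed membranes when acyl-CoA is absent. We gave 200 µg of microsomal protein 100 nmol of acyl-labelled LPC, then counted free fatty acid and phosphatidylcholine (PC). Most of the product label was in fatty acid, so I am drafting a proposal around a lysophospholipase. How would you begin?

Recheck the target first. Your 500 nmol/mg dwarfs the roughly 14 nmol/mg native to safflower microsomes, and such excess can switch the main product from PC to fatty acid. Evidence for that switch is thin, so test it.

Measure your membranes' own LPC by TLC and gas chromatography. Repeat with a matching dose, alongside 0.5, 2 and 5 times that amount. Count diacylglycerol with PC, its probable source. For absolute amounts, multiply stock specific activity by added/(added + endogenous). Pursue the lysophospholipase if hydrolysis still dominates at the matched dose.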